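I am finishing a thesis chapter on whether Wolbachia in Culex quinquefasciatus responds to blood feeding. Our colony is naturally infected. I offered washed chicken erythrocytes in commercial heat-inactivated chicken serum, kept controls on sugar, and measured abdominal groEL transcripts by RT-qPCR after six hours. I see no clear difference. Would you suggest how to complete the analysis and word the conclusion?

Writing that Wolbachia ignores blood would turn a result about heated serum into a claim about natural feeding. Heating disables components that otherwise keep working in the midgut, and it can remove an early rise in symbiont transcripts. That evidence comes from Aedes albopictus and is limited, so Culex needs its own test.

For now, write "no detectable change six hours after a meal containing heat-inactivated serum." Then proceed as follows.

1. Divide fresh serum from each bird, heating only one portion at 56°C for 30 minutes. Check both by hemolysis assay.
2. Add an equal volume of the same washed erythrocytes to each.
3. Run both meals and sugar together, with at least four pools of five abdomens per diet. Sample at six hours and ideally afterward.
4. Calculate 2^−ΔCt, where ΔCt is groEL Ct minus a stable host reference Ct. Use DNA qPCR to check bacterial numbers.
5. Report all three pairwise contrasts with confidence intervals.

Base your statement about blood on unheated versus sugar. Unheated versus heated measures what the processing did.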